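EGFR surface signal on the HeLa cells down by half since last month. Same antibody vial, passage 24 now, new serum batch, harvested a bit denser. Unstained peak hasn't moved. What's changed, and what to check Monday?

My best bet is the culture conditions, with the new serum and denser harvest ahead of passage number. The unchanged unstained peak argues against a big settings change, but it says nothing about the antibody and is a weak check on the laser, especially in red channels.

My suspects, in order:

1. The new serum may carry more EGFR ligand activity, driving internalisation. If overnight starvation restores the signal, I'll starve routinely or change lots.
2. Denser cultures can have different EGFR levels, and may have meant more cells per tube or longer in trypsin. I'll harvest at 60 to 70% confluence, detach with EDTA or brief Accutase, and count before staining.
3. The antibody may have deteriorated, particularly if it's a tandem conjugate. If a fresh vial is brighter on the same cells, I'll replace mine.
4. The cells may have drifted or picked up mycoplasma. Either would mean returning to clean, early stock.

On Monday I'll start with the old files. A whole peak shifting fits the first three causes, while a new dim population suggests drift. Lower forward scatter would suggest smaller, crowded cells. Then I'll compare QC beads with last month's values and stain 200,000 cells in 100 µL for 30 minutes on ice, using my usual antibody amount, double that, and a borrowed vial if available. A clear gain from doubling means the antibody is limiting.

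The same day, I'll seed sparse and dense wells in old and new serum, if any old batch remains, to read on Wednesday. Extra wells will go serum-free on Tuesday night. One of those can get 100 ng/mL EGF for 30 minutes at 37°C to show what ligand-driven loss looks like.

I'll also test for mycoplasma and thaw an early vial now, so the fallback is ready. If nothing restores the signal, a western comparing early and current cells will show whether total EGFR has fallen too.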